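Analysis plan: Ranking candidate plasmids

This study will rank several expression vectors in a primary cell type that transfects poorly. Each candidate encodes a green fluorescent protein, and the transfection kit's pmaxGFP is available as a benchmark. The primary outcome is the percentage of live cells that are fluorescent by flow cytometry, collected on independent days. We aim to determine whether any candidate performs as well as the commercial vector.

Before ranking, we will place one identical reporter, with matching translation start context and position, in every candidate and the kit backbone. Even a near relative such as TurboGFP can leave more cells below the detection threshold than pmaxGFP's own protein, unfairly favoring the unmodified benchmark.

Following equimolar transfections, each candidate's percentage will be divided by that of the reporter-matched benchmark from the same day. This ratio will determine rank. Because existing evidence on reporter bias is slight, we will estimate it separately by dividing the matched benchmark's percentage by that of original pmaxGFP.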